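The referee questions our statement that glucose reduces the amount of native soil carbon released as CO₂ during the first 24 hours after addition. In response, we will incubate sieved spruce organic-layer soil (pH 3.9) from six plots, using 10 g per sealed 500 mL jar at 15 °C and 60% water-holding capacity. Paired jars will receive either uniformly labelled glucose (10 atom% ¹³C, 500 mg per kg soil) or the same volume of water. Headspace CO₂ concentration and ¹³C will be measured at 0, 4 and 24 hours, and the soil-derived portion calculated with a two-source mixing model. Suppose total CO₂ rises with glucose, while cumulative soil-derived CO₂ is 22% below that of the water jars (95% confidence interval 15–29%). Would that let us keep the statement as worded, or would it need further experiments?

The statement concerns how much native carbon leaves the soil as CO₂, so the issue is whether anything could make that quantity appear lower than it is. A rise in total CO₂ is no contradiction, since respired glucose can more than offset a fall in the soil-derived portion.

The isotope calculation comes first, because that portion is obtained by difference. At 10 atom% against a natural background of about 1.1 atom%, the sources are widely separated. Natural variation in the soil signature is negligible on that scale, and respiratory fractionation of a few per mil is a very unlikely source of a 22% deficit. Uniform labelling also removes any bias from preferential release of particular glucose carbons, while the time-zero sample accounts for CO₂ initially in the jar.

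A third source or a hidden sink could upset the model, but soil at pH 3.9 should contain no carbonate and retain very little bicarbonate. Oxygen shortage could suppress respiration in the amended jars. However, each receives only 5 mg of glucose, whose complete oxidation would use about 0.17 mmol of the roughly 4 mmol of oxygen available, and the soil is only moderately moist. Wetting and sieving effects are shared with the paired water controls.

The strongest remaining objection is that microbes might simply respire glucose in place of their own unlabelled reserves, without slowing the decomposition of soil organic matter. This design cannot separate those mechanisms, which would matter for a claim about decomposition or lasting carbon storage. Yet microbial carbon present before the addition is itself native soil carbon, so less native carbon is released in either case. The wording is also confined to the 24 hours actually measured, and the interval from six paired plots lies well clear of zero.

That result would support the statement with high confidence for this soil and these conditions. It can be kept as worded, citing the 22% reduction and its interval, without further experiments.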